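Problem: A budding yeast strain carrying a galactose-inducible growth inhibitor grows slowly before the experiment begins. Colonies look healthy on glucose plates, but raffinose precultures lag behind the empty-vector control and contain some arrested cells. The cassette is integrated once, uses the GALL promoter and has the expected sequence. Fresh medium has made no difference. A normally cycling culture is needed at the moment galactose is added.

The telling detail is that GALL behaves on glucose and fails in raffinose. Glucose adds Mig1 repression, whereas raffinose leaves the off state to Gal80. Full Gal80 repression requires two neighboring Gal4 sites, and the truncation removes one. This probably explains why GALL has more basal activity than full-length GAL1 while reaching only about 2% of its induced level. Weakening the promoter further is therefore no reliable cure.

Remedy: Rebuild the cassette with full-length GAL1 at single copy. If induction is then excessive, try a briefer pulse or a destabilized inhibitor. Do not assume that a doxycycline or copper system would be tighter, as both can leak more.

Verification: Place a stable fluorescent protein behind each candidate, integrated once, and measure it at steady state in raffinose. A degron would conceal faint expression. Calculate leak as (uninduced signal minus background) divided by (fully induced GAL1 signal minus background), using reporter-free cells in the matching medium for each background. Finally, count arrested cells after preculture and in an uninduced control at the last time point.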